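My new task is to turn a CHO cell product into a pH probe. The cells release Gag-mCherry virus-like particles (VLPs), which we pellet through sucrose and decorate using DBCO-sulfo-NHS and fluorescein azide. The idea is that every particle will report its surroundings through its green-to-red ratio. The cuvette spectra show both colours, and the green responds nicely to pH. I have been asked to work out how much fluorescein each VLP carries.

These spectra arise by summing light from everything in the pellet, including extracellular vesicles. Red VLPs beside green vesicles would look just like two-colour probes. Sharing a parent cell doesn't guarantee similar amine reactivity, and vesicles can capture almost all the label while being outnumbered. CHO material needs its own check.

I'll first ask whether vesicles could supply all the green. Particle tracking gives their fraction, f = 1 − mCherry particles/scattering particles. At fixed pH, I'll measure mean fluoresceins per particle, M, subtracting a reaction lacking DBCO. Vesicles from a mock culture with the same history, labelled identically at the same vesicle concentration, give a load E. Provided they are representative, my answer is (M − fE)/(1 − f), with uncertainty propagated from replicates.

Next I'll image the particles, scoring the fraction of red spots with green within about 200 nm and comparing green brightness between populations. If the balance is near zero and green mostly sits apart from red, I'll propose a genetically displayed sensor instead.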